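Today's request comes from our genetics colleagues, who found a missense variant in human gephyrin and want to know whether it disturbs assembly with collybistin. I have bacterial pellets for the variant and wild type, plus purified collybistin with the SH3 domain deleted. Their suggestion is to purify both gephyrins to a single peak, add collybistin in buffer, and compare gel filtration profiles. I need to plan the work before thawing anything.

I first need conditions in which wild type assembles. If the single peak I keep is the trimer, both samples will probably look negative, and I will learn nothing about the variant. Deleting SH3 is not sufficient for a complex that lasts through the column, probably because gephyrin's E domains must dimerize and trimers suppress that.

So I will save the material near 1.2 MDa as well as the trimers, keeping them apart and using identical fraction boundaries for both proteins. This matters most. Comparing wild-type oligomers with variant trimers could manufacture a defect. I will also keep the preparative traces, in case the variant changes the balance between pools.

Next I will dissolve dried Folch fraction I in buffer with 1% dodecyl maltoside. Two genotypes, two pools, and lipid present or absent make eight mixtures. Each gets about 17 µM gephyrin and collybistin, with the same concentration of lipid where needed. They will sit on ice for 30 minutes before I centrifuge them and load Superose 6. My running buffer will be reducing Tris at pH 7.5 with 150 mM NaCl, and 0.01% dodecyl maltoside for the lipid samples.

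I will measure void heights, then quantify how each protein's bands divide among the void, free gephyrin and free collybistin fractions. Wild type should assemble with either higher oligomers or lipid, and best with both. Those expectations have limited support, so my own wild type must bear them out first.

Lipid can move collybistin by itself, so I need every protein run alone with micelles. Dimerization-deficient gephyrin would make a good negative control, and retained molybdenum cofactor synthesis would argue against denaturation.

If the variant repeatedly falls short where matched wild type succeeds, I can report impaired stable assembly. That would leave weak binding possible, and SH3-containing collybistin or gephyrin made in eukaryotic cells might behave differently.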